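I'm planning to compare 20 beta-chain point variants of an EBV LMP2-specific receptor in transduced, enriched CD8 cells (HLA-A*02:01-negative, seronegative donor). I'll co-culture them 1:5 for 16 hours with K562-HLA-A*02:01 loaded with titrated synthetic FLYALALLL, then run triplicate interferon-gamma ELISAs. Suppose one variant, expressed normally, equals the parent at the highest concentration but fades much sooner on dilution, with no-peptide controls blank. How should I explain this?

The natural reading is that the variant has lower functional avidity, meaning that its cells need more peptide-HLA to give the same response. Abundant ligand compensates for weaker recognition and lets interferon-gamma reach its plateau, while dilution exposes the deficit.

Fewer receptors on the surface could produce the same curve, but this variant is expressed normally. Generally unhealthy cells would be unlikely to match the parent at the top dose, and the blank no-peptide wells exclude appreciable background recognition of the targets. Both receptors also see the same peptide dilutions, so loading differences do not explain the gap.

The straightforward interpretation holds: the substitution reduces sensitivity to FLYALALLL presented by HLA-A*02:01 while preserving the response at high antigen density. The likeliest mechanism is weaker or shorter-lived binding, through a lost contact or an altered loop conformation, although an ELISA does not measure affinity itself. Fit both dose-response curves and report the fold increase in EC50 over the parent, describing the variant as a partial loss of function.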